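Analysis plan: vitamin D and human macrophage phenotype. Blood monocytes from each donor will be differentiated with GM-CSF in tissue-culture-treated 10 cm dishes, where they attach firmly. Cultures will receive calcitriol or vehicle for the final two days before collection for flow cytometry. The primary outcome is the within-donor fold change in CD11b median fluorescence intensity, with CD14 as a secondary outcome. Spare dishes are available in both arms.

Detachment will be fixed in advance because it can alter the outcome. Warm Accutase digestion can reduce CD11b staining on tightly adherent mouse macrophages, and identical handling does not ensure that such a loss cancels in a fold change.

Dishes will be rinsed with calcium- and magnesium-free PBS and given 4 mL of Accutase for ten timed minutes at room temperature. Incomplete release will not justify warming or further digestion. Loose cells will go into cold medium with 10% serum, and the remainder will be gently scraped into cold PBS. The pooled cells will be spun at 300 × g for ten minutes, washed, and stained with antibodies and a viability dye.

Because this procedure rests on limited mouse evidence, it will first be validated in both arms. Reference dishes will be scraped after 15 minutes in EDTA on ice. For each marker, retention will be calculated as Accutase intensity divided by EDTA intensity in matched live-cell gates. Retention below one by more than replicate variation will trigger shorter digestion or a switch to EDTA. Viability and subset frequencies will also be compared, since the reference can itself lose cells selectively.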